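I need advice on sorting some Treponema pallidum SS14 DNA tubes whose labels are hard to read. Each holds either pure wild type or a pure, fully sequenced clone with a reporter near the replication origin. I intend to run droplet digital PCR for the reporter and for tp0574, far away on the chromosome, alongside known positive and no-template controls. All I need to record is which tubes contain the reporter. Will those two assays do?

They will. Trouble arises when you use this pairing to tell one copy from two, because droplet digital PCR in SS14 reads a single copy near the origin about one-third to two-thirds too high against tp0574. You are asking only whether the reporter is there. An error below twofold, whatever causes it, cannot turn a present gene into an absent one or the reverse. Run the plate as planned. Label tubes with both signals as the clone, and label those with plentiful tp0574 but only background reporter signal as wild type.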